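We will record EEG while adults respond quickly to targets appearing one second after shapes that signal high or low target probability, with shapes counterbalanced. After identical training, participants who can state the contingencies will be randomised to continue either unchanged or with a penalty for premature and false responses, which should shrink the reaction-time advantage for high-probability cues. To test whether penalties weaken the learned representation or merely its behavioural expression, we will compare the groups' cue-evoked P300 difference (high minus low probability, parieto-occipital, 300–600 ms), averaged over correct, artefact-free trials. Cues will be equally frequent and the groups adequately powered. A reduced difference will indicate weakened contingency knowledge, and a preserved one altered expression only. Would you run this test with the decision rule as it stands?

The rule requires the P300 difference to reflect contingency knowledge in the same way with and without a penalty. Counterbalancing removes shape effects, equal cue frequency removes a simple oddball effect, and randomisation after identical training balances initial learning. What remains is whatever the penalty changes besides knowledge.

One possibility is trial selection. Unpenalised participants will probably anticipate more often after high-probability cues, so retaining only correct trials may discard more of their strongest expectations. This could distort the comparison, although the bias would be small if such errors are rare.

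A larger issue concerns what generates the voltage. The cue-evoked P300 depends on attention and on the cue's significance for action, as well as on what it predicts. Without a penalty, the high-probability shape is a useful signal to prepare a response. With one, a participant may know the probabilities perfectly well but wait for the target, making less use of either shape. The P300 difference could then shrink with knowledge intact. Conversely, the penalty could make the high-probability shape a salient warning against responding early, sustaining the difference even if knowledge weakened.

Measuring before the target might seem to avoid this, but it excludes only response execution. With the target due at one second, preparatory negativity can already be developing within 300–600 ms, and preparation is exactly what the penalty should alter. Parieto-occipital electrodes reduce that overlap without removing attentional effects on the P300 itself. Adequate power cannot help, because both explanations can predict the same result.

Separating them requires a measure taken when both groups have the same reason to use what they know. Stating the contingencies before randomisation does not establish what survives afterwards.

The test should therefore not be run with this decision rule. It should end with an identical, explicitly penalty-free probe in both groups, in which participants give unspeeded target-probability estimates for each shape, rewarded for accuracy. Estimates equivalent within a preset margin, alongside a reduced reaction-time advantage in the main task, would support altered expression with explicit knowledge preserved, while less differentiated estimates would support weakened knowledge. The P300 should be reported as a measure of cue processing.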